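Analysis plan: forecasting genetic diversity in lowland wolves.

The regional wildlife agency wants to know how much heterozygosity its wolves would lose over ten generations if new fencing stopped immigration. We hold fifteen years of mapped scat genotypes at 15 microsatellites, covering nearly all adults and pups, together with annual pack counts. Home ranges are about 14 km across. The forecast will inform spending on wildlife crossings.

We will limit removal of close relatives to about one home range, 14 km, before estimating effective size (Ne) from sibships. Wider removal should in theory raise Ne, but in a near-census, going from 10 to 25 km can cut it by roughly 40%. That would inflate the predicted loss per generation by about two thirds.

Within each five-year period, we will drop one member of each nearby first-degree pair, using a relatedness threshold simulated from our allele frequencies. We will then run full-likelihood COLONY with the appropriate mating system, keeping sample size comparable to Ne.

Because the distance effect is thinly documented and unexplained, we will also report estimates and sample sizes at 5, 10 and 25 km, alongside random subsamples of matching size. We will favour the distance that tracks pack number, a rough demographic Ne for European wolves, taking late-period counts during growth.

The projected fraction of heterozygosity lost, assuming constant Ne, will be 1 − (1 − 1/(2Ne))^10. Variation among cutoffs will be presented as analytical sensitivity.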